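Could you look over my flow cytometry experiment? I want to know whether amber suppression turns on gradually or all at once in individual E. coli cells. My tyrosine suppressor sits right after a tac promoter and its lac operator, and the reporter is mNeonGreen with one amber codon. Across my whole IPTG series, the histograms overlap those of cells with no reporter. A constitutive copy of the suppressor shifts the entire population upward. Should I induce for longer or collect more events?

A cell's fluorescence reports functional tRNA, and transcription alone does not guarantee any. Your lac operator is transcribed onto the suppressor's 5′ end, where it can destroy activity despite the presence of RNase P. If that is happening, neither longer induction nor more events is likely to help.

I would proceed as follows.

1. Keep the operator for repression, and put a hammerhead ribozyme between it and the tRNA.
2. Make the cut land exactly before the mature tRNA's first base. Use scarless assembly, and match the ribozyme's 5′ arm to the tRNA's first several bases by complementarity.
3. Follow the tRNA with a processable trailer and a terminator.
4. Run the old construct, the new one and a catalytically dead version through the cytometer with and without IPTG, alongside your constitutive control.

An induced shift unique to the active ribozyme would show that cleavage is needed. Confirm that before repeating your dose series, since this fix has little evidence across different promoters and tRNAs. I would not rely on a native leader instead, as that option is untested.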